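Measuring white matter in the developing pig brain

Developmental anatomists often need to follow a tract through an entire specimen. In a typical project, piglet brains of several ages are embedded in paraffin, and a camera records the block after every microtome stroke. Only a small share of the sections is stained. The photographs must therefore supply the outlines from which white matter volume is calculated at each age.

Each photograph combines light reflected at the cut surface with light scattered back from within the translucent block. Viewed face-on, deeper structures intrude on the outlines. Placing lamp and camera on opposite sides at Brewster's angle, arctan(n) or roughly 57° from normal, with a polarizer passing s-polarized light, isolates the surface. Unfortunately, that image consists largely of knife marks, with little tissue contrast.

The remedy is a small, deliberate misalignment. On a face containing gray and white matter, leave the camera and polarizer fixed, lift a broad lamp a few degrees, and point it down at the block. Photograph several positions and select the clearest anatomy with negligible buried tissue. Leave residual stripes for software, since an offset large enough to erase them readmits light from depth.

Lock the lamp before assigning intensity thresholds, because gray and white matter can exchange brightness order as it moves. This guidance rests on limited, qualitative observation. Confirm it for each age by comparing outlines with stained sections and examining the resliced stack for smearing in depth.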